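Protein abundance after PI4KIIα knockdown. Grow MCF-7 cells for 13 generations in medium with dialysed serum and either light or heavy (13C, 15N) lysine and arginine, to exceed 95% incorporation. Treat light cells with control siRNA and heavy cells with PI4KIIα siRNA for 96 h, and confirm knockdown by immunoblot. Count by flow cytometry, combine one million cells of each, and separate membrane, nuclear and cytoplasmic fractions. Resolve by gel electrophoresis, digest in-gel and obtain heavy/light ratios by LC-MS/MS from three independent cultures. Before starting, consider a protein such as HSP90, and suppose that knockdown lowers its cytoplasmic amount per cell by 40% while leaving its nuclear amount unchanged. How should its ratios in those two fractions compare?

Heavy and light forms of a protein fractionate, digest and ionise essentially alike, so once the cells are combined, losses affect both equally and the ratio reports relative amount per cell. Could labelling or mixing create an apparent change? A counting error would scale both fractions by the same factor. So, nearly, would incomplete labelling, which at 95% incorporation lowers ratios by roughly 10% at most. Measurement scatter across HSP90's many peptides and three cultures should be well below 40%. None of these would produce or erase a drop confined to one compartment. The heavy/light ratio should be about 0.6 in the cytoplasm and about 1.0 in the nucleus.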